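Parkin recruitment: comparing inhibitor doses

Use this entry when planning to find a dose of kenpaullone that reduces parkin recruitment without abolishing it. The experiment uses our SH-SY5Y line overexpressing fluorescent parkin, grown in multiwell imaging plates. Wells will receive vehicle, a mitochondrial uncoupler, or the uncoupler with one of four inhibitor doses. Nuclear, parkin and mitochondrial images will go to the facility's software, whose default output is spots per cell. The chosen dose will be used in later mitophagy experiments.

The detail that matters is that a partial effect is being sought in SH-SY5Y cells, which can concentrate parkin in only one or two large puncta. Mean count can miss kenpaullone inhibition here that intensity and area both reveal. The puncta probably become smaller and dimmer while their number barely moves.

1. Put unstimulated and uncoupler-only wells on every plate. They define the response range, but their separation does not establish sensitivity to partial inhibition, since count, area and intensity all respond to depolarization.
2. Outline each cell's cytoplasm and segment its puncta. Check the outlines against the images and raise the maximum object size if large clusters are rejected. Losing one cluster can mean losing all of a cell's recruited parkin.
3. Calculate relative intensity as mean punctum fluorescence divided by mean fluorescence in the same cell's cytoplasm outside the puncta. This is the first main readout, and it expresses how strongly parkin is concentrated.
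4. Add together the areas of all puncta in that cell. This is the second main readout, and it expresses how much space the recruited parkin occupies.
5. Give cells without puncta an area of zero, leave their ratio undefined, and report their frequency. Otherwise they would drop out of the intensity summary unnoticed.
6. Export the counts as well, because they require no extra imaging. Do not call a dose inactive on counts alone.
7. Examine the mitochondrial channel at each dose. A change in clustering could shift both main readouts independently of recruitment.
8. Before scaling up with another inhibitor, stimulus or line, compare effect sizes for all three measures across unstimulated, fully stimulated and partly inhibited wells on at least three plates. Keep one that resolves the partial response. If none does, revised segmentation or timing may help.
9. Summarize by well, and select a dose at which relative intensity and total area fall clearly below the uncoupler-only values while recruitment remains visible.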